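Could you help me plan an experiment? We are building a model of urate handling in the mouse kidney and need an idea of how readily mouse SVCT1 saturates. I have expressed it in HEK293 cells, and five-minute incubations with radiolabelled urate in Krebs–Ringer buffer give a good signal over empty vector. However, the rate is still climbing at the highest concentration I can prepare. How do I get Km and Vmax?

Plan on running the curve at pH 10, where 1.5 mM urate is workable. Expect five-minute SVCT1 uptake to be about the same as at pH 7.4. Deducting for dianion formation and cell stress would suggest losing over half your signal, but that deduction does not hold for this transporter.

The supporting evidence is limited, so confirm it first.

1. Measure 10 µM labelled urate uptake at both pH values with sodium matched, using 20 mM CAPS for pH 10. Check that five minutes falls within the linear phase.
2. Divide cellular counts per milligram of protein per minute by counts per microlitre of medium. Subtract the empty-vector value at each pH to get net clearance.
3. Calculate the alkaline-to-neutral ratio and its confidence interval. If it is near one and the cells are intact, run the alkaline series. Otherwise, report neutral clearance over the soluble range.
4. Multiply clearance by concentration, S, and fit v = Vmax × S/(Km + S).

Flag these as pH 10 constants in your model, because matching tracer uptake establishes only a similar Vmax/Km.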